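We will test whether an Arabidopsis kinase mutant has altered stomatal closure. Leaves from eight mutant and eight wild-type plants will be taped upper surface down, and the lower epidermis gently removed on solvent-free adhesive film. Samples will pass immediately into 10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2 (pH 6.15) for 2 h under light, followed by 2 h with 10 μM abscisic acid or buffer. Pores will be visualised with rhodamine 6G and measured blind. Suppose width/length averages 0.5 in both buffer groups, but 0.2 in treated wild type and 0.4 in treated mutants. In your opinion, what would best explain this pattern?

What we physically measure is the shape of a pore, which follows guard cell turgor. Rhodamine 6G supplies the outline, so modest differences in staining brightness should not change width divided by length. Wild type goes from 0.5 to 0.2, a 60% fall, while the mutant goes from 0.5 to 0.4, a 20% fall. If the mutation had no effect, we would expect both to reach about 0.2.

Could peeling have damaged the guard cells and left pores that cannot respond? The wild type has been through the same treatment, stays open in buffer and closes strongly with abscisic acid, so the preparation clearly supports working stomata. Damage would have to be selective for the mutant. If healthy pores closed to 0.2 and damaged ones stuck at 0.5, we would need about two thirds of mutant stomata disabled to average 0.4. Yet badly injured guard cells generally lose turgor and close, and our mutant buffer group is just as open as wild type. With gentle peeling, immediate transfer and two hours of recovery, that much hidden damage is unlikely.

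Could the mutant simply have differently shaped pores, or start wider open and so finish wider? Again, we would expect to see that in the buffer groups. Both sit at 0.5 after the same time in the same solution, and using a ratio largely removes differences in overall stomatal size. The separation appears only when we add the hormone.

Our best explanation is that the mutant has a reduced closure response to abscisic acid, consistent with the kinase normally promoting that response. It retains about a third of the wild-type change at this dose and time, so closure is weakened or slowed without being abolished. Complementation or a second allele would tie the defect firmly to the kinase gene, though these measurements alone do not locate its step in the pathway.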